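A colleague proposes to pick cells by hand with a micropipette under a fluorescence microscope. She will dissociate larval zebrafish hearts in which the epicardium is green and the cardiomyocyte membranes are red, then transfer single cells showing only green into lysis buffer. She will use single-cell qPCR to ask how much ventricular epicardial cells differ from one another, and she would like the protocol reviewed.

The picking rule needs checking against intact hearts. Some ventricular epicardial cells in such larvae look faintly red, so passing over them loses part of her target population and probably favours the outflow tract. She should first locate two-colour cells confocally at the same age. If they are ventricular epicardium, she should pick faintly red green cells too. Because the signal's source is unknown, she should then compare wt1a, postnb, myh7 and ttn.2 with red-only cells, accepting that only gross muscle contamination will show, and keep the cells that pass.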